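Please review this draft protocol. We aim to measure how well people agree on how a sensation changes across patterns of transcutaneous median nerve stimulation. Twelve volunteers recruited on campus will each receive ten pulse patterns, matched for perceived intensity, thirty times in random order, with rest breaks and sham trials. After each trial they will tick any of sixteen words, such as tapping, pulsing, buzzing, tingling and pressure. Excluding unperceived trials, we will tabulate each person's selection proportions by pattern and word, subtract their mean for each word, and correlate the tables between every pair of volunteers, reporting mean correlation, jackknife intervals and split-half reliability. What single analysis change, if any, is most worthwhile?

Much of the design already protects your estimate. Intensity matching limits agreement driven by strength alone, and random order keeps adaptation from masquerading as a pattern effect. Subtracting each word's mean removes the agreement you would get simply because everyone reports tingling. Thirty repeats give each proportion a standard error of at most about 0.09 before exclusions, and split-half reliability will show how much that noise matters.

The harder issue is that correlating tables cell by cell requires each word to mean the same thing to everyone. Trained sensory panels achieve this with reference samples. Your campus volunteers will be naming unfamiliar electrical sensations, with no stated training, from a list containing near synonyms.

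Suppose two people feel exactly the same transition as pulse rate rises. One moves from tapping to buzzing, and the other from pulsing to tingling. Their changes fall in different columns, so their correlation is about zero, even though both may have excellent split-half reliability. Centring cannot align those columns, and the jackknife only puts an interval around the same quantity. You could therefore report that sensations change idiosyncratically when only the labels differ.

Merging synonyms would help, but would impose your own judgement about which words are equivalent. Distances between patterns, calculated within each person, avoid that choice. Both volunteers above would show the same patterns as similar and the same patterns as far apart. Distances do discard which quality changed, so your existing correlation remains useful as a measure of agreement in wording.

The risk worth addressing is mistaking vocabulary differences for perceptual disagreement. I would compute each person's 45 Euclidean distances between the ten patterns' word profiles and make the between-person correlation of those distances the primary result, with the same participant-level jackknife and split-half procedures.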